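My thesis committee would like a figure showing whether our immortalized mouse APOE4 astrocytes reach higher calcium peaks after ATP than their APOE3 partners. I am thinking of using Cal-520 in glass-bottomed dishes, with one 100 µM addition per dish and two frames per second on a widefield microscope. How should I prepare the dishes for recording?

Most people would start by swapping the medium for Hanks' saline, but that makes these lines look alike. Deprived of serum lipoproteins for only 2-5 minutes, APOE3 cells produce peaks as tall as APOE4 cells do. With serum present, the APOE4 peaks are roughly 2.5 times as tall.

Wash out the dye with DMEM plus 10% fetal bovine serum, image in it, and dilute your ATP in it too. Treat any saline dishes as a separate lipid-withdrawal condition. Build the committee's figure from the peak rise above baseline in the serum dishes.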